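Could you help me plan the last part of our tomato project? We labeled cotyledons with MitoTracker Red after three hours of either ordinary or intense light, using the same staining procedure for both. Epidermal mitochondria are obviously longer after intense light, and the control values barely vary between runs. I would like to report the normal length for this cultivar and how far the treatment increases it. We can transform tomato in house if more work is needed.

A stain can shift the lengths it is used to measure. In Arabidopsis, MitoTracker Red can give longer mitochondria than protein markers do. The evidence is slim and may not carry over to tomato, but steady controls cannot settle that.

Your strong response between identically stained groups is reasonable evidence of elongation. Its exact size and the normal length need more work.

1. Make a stable matrix GFP line and measure unstained epidermis under both light conditions. Take your baseline and effect size from these plants, and verify them with an outer membrane marker.

2. Under each condition, compare dyed reporter seedlings with solvent controls handled and timed identically.

3. Segment GFP the same way throughout, average the seedling medians, and compute 100 × (stained / mock − 1), with an interval across seedlings.

4. Check whether dye outlines exceed GFP outlines, remembering that real lengthening affects both.

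5. Lower dose and staining time until the interval excludes a bias that would matter.

For now, report elongation in stained tissue and note that native lengths may be shorter.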